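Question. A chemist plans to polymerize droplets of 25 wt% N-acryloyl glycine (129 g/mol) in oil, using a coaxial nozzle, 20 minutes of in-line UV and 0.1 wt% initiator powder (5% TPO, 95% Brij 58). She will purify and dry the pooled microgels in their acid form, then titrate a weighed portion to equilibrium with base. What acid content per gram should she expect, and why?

Model answer. The recipe supplies far more of one additive than the reaction needs, and such excess can lower product quality through side effects. Here the powder is a hundred times the amount sufficient for curing, and may well give very uneven particles, probably because its surfactant makes the nozzle jet.

For that to mislead her, the measurement would have to depend on particle size. An equilibrium titration counts acid groups per unit mass, and large and small particles consist of the same repeat unit, each bearing one carboxylic acid. She can run the preparation as planned, and should expect about 1/129 mol per gram, or 7.8 mmol/g.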